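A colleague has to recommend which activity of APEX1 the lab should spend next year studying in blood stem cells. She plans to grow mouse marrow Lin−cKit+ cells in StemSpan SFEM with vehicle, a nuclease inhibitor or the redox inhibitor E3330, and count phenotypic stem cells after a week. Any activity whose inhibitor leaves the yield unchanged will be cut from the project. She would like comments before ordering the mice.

Each count will come from a drug acting in a particular medium, and here the medium changes the answer. Nuclease inhibition impairs expansion in both SFEM and polyvinyl alcohol (PVA) medium. Redox inhibition roughly halves the week's stem cell yield in PVA, yet causes no detectable defect in SFEM, even at higher doses. Her plan would therefore favor the nuclease activity and throw out a large redox effect.

She should move the experiment into PVA, where both defects show. Each mouse's cells should be divided among vehicle, the nuclease inhibitor, 5 µM E3330 and 2 µM APX2009, which serves as a second redox inhibitor. She should titrate for an effect with minimal toxicity and keep the drugs present through every feed.

On days 3 and 7, she should count absolute Lin−Sca-1+cKit+CD150+CD48− cells and divide each treated count by the same mouse's vehicle count. Percentages can climb while numbers drop.

I would approve the order with that change, and keep the redox activity in next year's project if both of its inhibitors lower the PVA yield.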